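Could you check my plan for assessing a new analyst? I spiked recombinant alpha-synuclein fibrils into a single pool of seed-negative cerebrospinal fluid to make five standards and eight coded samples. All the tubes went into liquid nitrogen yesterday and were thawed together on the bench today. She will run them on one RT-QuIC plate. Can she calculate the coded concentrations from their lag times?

Yes, she can use the ordinary calibration. Freezing is a concern for fibrils already diluted in water, where it can shorten lags, particularly at low concentrations and after repeated cycles. Yours were diluted in cerebrospinal fluid, where no obvious shift is expected. That fluid can speed or inhibit seeding and varies among donors, but your tubes all share one pool and one handling history.

Have her run replicates with unseeded controls, fit lag = a − b × log10(concentration), and interpolate the coded samples within the straight range.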